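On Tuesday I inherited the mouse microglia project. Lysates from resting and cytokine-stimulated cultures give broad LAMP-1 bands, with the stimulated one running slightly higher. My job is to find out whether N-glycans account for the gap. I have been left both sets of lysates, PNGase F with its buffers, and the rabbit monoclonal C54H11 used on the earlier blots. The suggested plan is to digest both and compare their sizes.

This comparison needs an antibody that binds after the glycans come off. The case that would worry me is mouse LAMP-2 probed with GL2A7, where PNGase F can leave an empty lane. Even that varies among labs and is something to test with a digest and mock. I have LAMP-1 and C54H11, a clone that detects its mouse target after digestion, so I can follow the plan as written.

I'll denature each lysate, divide it in two, and incubate the halves with and without enzyme. Then I'll run all four reactions on one gel and probe with C54H11. The mature chain has about 380 residues, which at 0.11 kDa each comes to around 42 kDa. Any O-glycans could put it a little higher.

I expect broad upper bands in the mocks and tighter, lower bands in the digests. If the resting and stimulated bands end up level, I'll attribute the gap to N-glycosylation. If they stay apart, I'll make sure digestion was complete before considering other modifications.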